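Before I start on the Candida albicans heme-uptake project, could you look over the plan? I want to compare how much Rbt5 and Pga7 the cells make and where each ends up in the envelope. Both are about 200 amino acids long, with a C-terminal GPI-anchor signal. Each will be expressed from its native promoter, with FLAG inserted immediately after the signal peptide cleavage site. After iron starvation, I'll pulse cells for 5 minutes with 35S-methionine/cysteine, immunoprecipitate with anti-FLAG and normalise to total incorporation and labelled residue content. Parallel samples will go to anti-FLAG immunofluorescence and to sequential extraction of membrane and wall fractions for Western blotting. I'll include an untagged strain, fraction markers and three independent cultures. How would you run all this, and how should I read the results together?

Let's ask whether the same tag gives both proteins the same visibility. After denaturing extraction it largely should, but in intact cells the wall can hide a deeper protein from antibody. That could change brightness severalfold, so we shouldn't read fluorescence as abundance. Likewise, covalently attached wall protein resists SDS and would be missed without a release step.

Could FLAG itself mislead us? It is small, follows the cleavage site and leaves the GPI signal intact, so major mistargeting is unlikely. Rescue of growth on hemoglobin in each deletion strain would check function.

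We'd starve the strains identically, pulse, stop immediately and immunoprecipitate from denatured lysates with excess antibody, counting precursor and glycosylated forms. We'd normalise using methionines and cysteines in the processed sequences. Five minutes leaves little time for loss or wall attachment, so this fairly compares synthesis. For localisation, we'd stain with and without gentle wall digestion, then extract membranes, wash walls in hot SDS and release wall proteins with HF-pyridine or glucanase, blotting equal cell equivalents.

The plan is sound. We read synthesis from the pulse, accumulated distribution from the fractions and exposure from staining. Strong labelling with weak staining suggests burial if digestion restores the signal, or turnover or shedding if the blots are also weak.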